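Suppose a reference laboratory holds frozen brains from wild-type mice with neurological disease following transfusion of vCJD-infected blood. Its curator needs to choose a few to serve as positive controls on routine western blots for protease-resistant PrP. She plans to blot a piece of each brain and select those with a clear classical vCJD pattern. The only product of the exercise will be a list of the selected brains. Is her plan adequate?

**1. Start by blotting each brain and selecting the clear positives. Why is that the right step here?**

The curator needs tissue that gives a dependable signal on a blot, and the blot measures exactly that property. Classical cases test positive, so her screen finds the material she wants. A brain that gives no signal is useless as a positive blot control, whatever made the mouse ill.

**2. When would relying on blots mislead her, and does that apply?**

It would mislead her if she were counting transmissions or declaring animals uninfected. Among mice and macaques that become neurologically sick after intravenous vCJD blood products, over half overall have negative brain and spleen blots, and at least some of those carry prions. Some show abnormal PrP only on spinal cord staining, and others show none. A count therefore needs clinical records, cord immunohistochemistry and blinded brain and cord histology, covering healthy survivors and equally old controls given uninfected blood.

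Her only output, however, is a list of brains to use as blot controls. Finding spinal deposits in a rejected mouse would neither add its brain to that list nor remove another from it. The extra work cannot change her choice.

**3. How should she carry out the selection?**

She should confirm each sample's identity against the animal records and, under the laboratory's usual prion containment, test a portion by its standard protease digestion and blot. Known positive and uninfected brain belong on the same run, to show that detection worked and digestion was complete. She should then choose brains with a clear classical pattern and enough remaining tissue, and store labelled portions frozen. The others are recorded as not selected, which makes no claim about infection. She should go ahead with the blots as planned.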